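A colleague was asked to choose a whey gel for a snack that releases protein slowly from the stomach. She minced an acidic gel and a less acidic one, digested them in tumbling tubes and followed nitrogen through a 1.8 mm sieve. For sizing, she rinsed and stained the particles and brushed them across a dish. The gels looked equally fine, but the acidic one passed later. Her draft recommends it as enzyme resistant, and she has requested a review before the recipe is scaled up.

The recommendation should wait, because these photographs cannot rule out size as the cause. Acidic whey mince can be sticky enough to form clumps that outlast tumbling and sit on the sieve, while equally fine, nonsticky mince runs through. Rinsing and brushing would erase those clumps. The delay might then vanish under different mixing, leaving the snack without its intended benefit.

I suggest repeating the work as follows.

1. Record each fresh mince both undiluted and dispersed, and prepare separate tubes for the camera and sieve at every time.
2. Make the untouched digest the first picture. Slide it into a broad dish and photograph it at once in its own fluid. This is the change that matters most.
3. Tip the dish slightly and treat pieces that move together as single objects, with watershed splitting disabled. Use d = 2√(area/π) and report the area share above 1.8 mm.
4. Dilute and disperse that sample, then photograph it again. Divide the intact area-weighted median diameter by the dispersed value. A ratio above one, beyond replicate variation, suggests clumps. Include a nonsticky gel to allow for chance contact.
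5. Photograph the sieve residue before rinsing, and rinse all samples equally and sparingly. Check whether more rinsing sends more through. Residue that falls apart into pieces below 1.8 mm implicates clumping.
6. Express passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen, weighing aliquots before evaporation concentrates them.
7. Measure free amino groups and track pH. The acidic gel could actually be hydrolysing faster, since the other may raise digest pH and slow pepsin.

If passage rises as clumps separate and hydrolysis is no slower, she should drop the resistance claim. Before scaling up, she should also see whether the delay survives a reciprocating probe with gradual acidification. Paired imaging is not yet an established test, so a small pilot should come first.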